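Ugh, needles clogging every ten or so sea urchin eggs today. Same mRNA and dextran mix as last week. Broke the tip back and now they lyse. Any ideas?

My best bet is particles in the mix, since dextran can aggregate with storage and freeze-thawing. The lysis is almost certainly because the broken tip is too wide, so start with a new needle. Look at the next clog under high power to tell these causes apart:

1. If the plug is inside the tip, or forms while you're just expelling into seawater, it's the mix. Spin at full speed for 10 to 15 minutes at 4°C, move the top portion to a clean tube and load from that. If it persists, remake it with a fresh mRNA aliquot and dextran passed through a 0.22 µm spin filter.

2. If material builds up on the outside with each egg, it's jelly or cytoplasm. Dejelly a fresh batch by your usual method and wash well in filtered seawater. Row only what you can inject within about ten minutes of fertilisation, as they get harder to penetrate. If you use 3-aminotriazole to keep the envelopes soft, make it fresh at 1 mM.

3. If cytoplasm creeps up the needle, the balance pressure is too low. Raise it until you see a faint, steady trickle of dextran between eggs, and check the holder seal.

Open the new needle with the lightest touch against the scratch in the dish, aiming for about 1 µm, and keep the bolus to roughly a fifth of the egg's diameter. When flow slows, give a clearing pulse away from the eggs, and change needles if that fails. Having four or five loaded in a humid box makes that much less painful.

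If fresh mix and fine tips still give trouble, try another female's eggs and check whether anyone has changed the puller's filament or programme.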